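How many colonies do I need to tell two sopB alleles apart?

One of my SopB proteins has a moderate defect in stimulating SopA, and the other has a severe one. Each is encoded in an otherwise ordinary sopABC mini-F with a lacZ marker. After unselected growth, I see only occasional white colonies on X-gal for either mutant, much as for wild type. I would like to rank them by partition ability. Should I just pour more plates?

Your sopB genes share a plasmid with sopC. That can make weak alleles look healthy, so extra plates may only measure a tiny difference more precisely. Also try delivering sopAB from another compatible, low-copy replicon to a sopC-only reporter with no killing system. Get full stabilization with wild type first, and run empty vector for the ceiling. Select just the sopAB replicon, count blue fractions (F) n generations apart, and rank by 1 − (Fₙ/F₀)^(1/n) relative to wild type. Report your current rates too, because the new ones won't estimate natural loss.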